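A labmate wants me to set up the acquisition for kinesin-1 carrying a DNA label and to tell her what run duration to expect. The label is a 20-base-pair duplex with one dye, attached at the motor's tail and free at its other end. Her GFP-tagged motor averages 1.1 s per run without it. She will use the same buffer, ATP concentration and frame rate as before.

Free DNA can lengthen measured runs when it is large enough to slow the motor's diffusion substantially, as kilobases do, because a detached motor then rebinds unseen more often. This duplex is only about 7 nm long, smaller than the motor itself. It will barely alter how quickly the motor diffuses away, and its drag is negligible too. I will tell her to expect about 1.1 s, keep her existing movie length, and fit the durations with the usual exponential and minimum cutoff. No allowance for extra rebinding is needed.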